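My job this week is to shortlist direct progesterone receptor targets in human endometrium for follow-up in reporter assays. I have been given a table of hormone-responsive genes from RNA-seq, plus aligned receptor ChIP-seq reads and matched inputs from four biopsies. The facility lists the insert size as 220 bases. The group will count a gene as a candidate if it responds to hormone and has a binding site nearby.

Most people would feed each ChIP and its input to MACS2 and intersect the peaks with the gene table. But my shortlist needs only one nearby peak per gene, so false peaks turn straight into wasted reporter assays. And the input could be their source. Once I supply it, it replaces the ChIP's own neighborhood as the source of local background. Wherever it runs too low, ordinary noise can become significant.

First I will pin the fragment length with `--nomodel --extsize 220`, so that a bad automatic estimate cannot distort the counts. Each biopsy then gets two otherwise identical runs at `-q 0.05`, one with `-c` and one without. I have no IgG, or that would be a third. All lists get blacklist filtering.

Next I will compare totals and overlaps, watching for input that raises the count severalfold. To see how much is marginal, I will repeat at `-q 0.01` and at effective genome sizes of 2.45 and 2.7 billion bases. Large swings would mean many borderline calls.

Most of my time belongs to the peaks on which the runs disagree. I will keep each run's unique peaks apart from the shared ones, whose strength would flatter any average. For each set, I want summit coverage against flanking ChIP coverage, and the frequency of the receptor's motif against matched random regions.

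If input mostly brings in flat calls with little motif enrichment, I will use the no-control peaks and strike out those with plain input pileups. If it brings convincing sites or mostly removes artifacts, I will keep it. I cannot assume the answer, since the evidence for this behavior is slim and comes from another tissue.

Finally, I will treat all four biopsies alike, check that known targets such as FKBP5 remain, and record every run's count in my report. Only then will I bring in the RNA-seq table.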